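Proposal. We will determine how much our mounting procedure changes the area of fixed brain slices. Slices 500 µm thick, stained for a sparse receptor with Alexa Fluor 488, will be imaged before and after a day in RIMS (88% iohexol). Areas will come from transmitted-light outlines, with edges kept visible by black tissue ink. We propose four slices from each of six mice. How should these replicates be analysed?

Review. The second measurement is made in a very concentrated medium, and an ingredient that abundant can disturb a readout through otherwise negligible chemistry. Replication would not remove such a bias. Iohexol does dim Alexa Fluor 488, more so at higher concentrations, and a boundary drawn from faint fluorescence could retreat and mimic shrinkage. Where brightness matters, one limits the loss with a lower-iohexol mixture such as OPTIClear.

That error requires fluorescence to enter the measurement, however, and your outlines come from ink seen in transmitted light. The dye may dim considerably without moving any edge. A real change in size is exactly what you want to record.

Keep RIMS. Calculate each slice's after-to-before area ratio, average within each mouse, and report the mean and confidence interval across the six mice.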